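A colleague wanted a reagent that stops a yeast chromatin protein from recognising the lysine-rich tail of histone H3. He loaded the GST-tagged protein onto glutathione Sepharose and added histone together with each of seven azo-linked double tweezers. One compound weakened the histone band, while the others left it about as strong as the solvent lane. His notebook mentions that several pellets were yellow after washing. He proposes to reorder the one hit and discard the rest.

He should keep all seven. Yellow pellets suggest resin-bound tweezer, which can mask inhibition, so his hit may simply be the least adhesive. Incubating bait-free beads with histone and each compound will check this.

For the comparison, he should mix 50 nM fluorescent tail peptide with 20 µM tweezer first, since an established complex may resist displacement. He should then titrate the chromatin protein at constant peptide and tweezer concentrations, read anisotropy and fit KD. The best candidate gives the greatest repeatable fold increase in apparent KD over solvent alone.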